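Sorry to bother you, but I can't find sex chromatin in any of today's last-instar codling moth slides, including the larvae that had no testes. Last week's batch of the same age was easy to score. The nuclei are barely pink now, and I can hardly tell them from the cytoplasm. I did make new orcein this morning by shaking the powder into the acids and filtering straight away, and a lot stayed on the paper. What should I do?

Your new orcein is almost certainly too weak. It dissolves slowly in cold acid, so most of the dye stayed on the filter paper, and nuclei that pale won't show sex chromatin. I'd remake it as follows:

- Use 2 g of orcein per 100 ml of your usual acids, commonly equal parts glacial acetic acid and 85% lactic acid.
- Dissolve the powder in the acetic acid first, warming it in a loosely covered flask in a hot water bath for 30 to 60 minutes with frequent swirling. Work in a fume hood, away from flames.
- Add the lactic acid, leave it overnight if you can, and then filter.

Test it on tubules from one larva without testes, staining for about five minutes. You should see distinctly red nuclei, each with a darker body. If any of last week's stain remains, use it on another tubule from the same animal. If only the remade stain is pale, try 10 to 15 minutes, then a different lot of powder. If both are pale, make fresh fixative.

Today's slides may be recoverable if they are still wet. Draw good stain under the coverslip with filter paper and give it 10 to 20 minutes. Meanwhile, record them as unscorable, and treat the larvae without testes as probable females.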